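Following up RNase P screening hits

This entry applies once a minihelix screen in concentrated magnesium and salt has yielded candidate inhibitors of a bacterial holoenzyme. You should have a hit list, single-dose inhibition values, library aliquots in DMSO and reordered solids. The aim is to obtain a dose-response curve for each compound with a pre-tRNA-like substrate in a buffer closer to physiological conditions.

Most people first reuse the screening percentage of DMSO, since the enzyme is the same. Expect this to inhibit the reaction. Substrate and buffer also determine tolerance, which can drop from 30% in the screen to roughly 2% in the follow-up.

1. Compare initial rates at 0, 0.5, 1, 2, 5 and 10% DMSO in the exact follow-up mixture, because limits are known for only a few assays. Keep DMSO wherever it costs no activity.
2. Calculate the required percentage as 100 × top dose / stock concentration, using matching units. Doing so before dissolving solids avoids wasting them.
3. If the requirement exceeds the limit, make stronger stocks or use PEG 200, which can support curves at 10% final. Check solubility and titrate PEG too, since neither result is guaranteed.
4. Establish the linear phase again and retain a solvent-free control, because vehicle normalization makes a slow reaction look healthy.
5. Run a denaturing gel, because fluorescence can mislead.
6. Test direct binding, substrate displacement and binding to substrate alone, because screening potency may not carry over and does not establish a mechanism.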